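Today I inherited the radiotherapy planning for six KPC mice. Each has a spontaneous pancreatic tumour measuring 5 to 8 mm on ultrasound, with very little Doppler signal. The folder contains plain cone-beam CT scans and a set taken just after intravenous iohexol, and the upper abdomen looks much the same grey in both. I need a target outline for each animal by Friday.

These grey images arise because tumour and neighbouring organs attenuate similarly, and iohexol clears within minutes. That tells me nothing about slow uptake. Fenestra LC, although meant for liver, builds up in poorly perfused KPC tumours over a day. I will inject the supplier's dose intravenously on Wednesday and scan 24 hours later. I expect mottled masses, locally as bright as liver, with contrast still detectable six days after injection. My outlines will include the darker patches. Since this rests on sparse, qualitative evidence, I will check each location against ultrasound.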